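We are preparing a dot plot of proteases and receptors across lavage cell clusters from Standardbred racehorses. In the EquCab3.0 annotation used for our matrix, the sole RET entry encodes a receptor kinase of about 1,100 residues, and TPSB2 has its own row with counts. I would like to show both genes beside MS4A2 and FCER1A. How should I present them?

Your RET protein is a full-length kinase, which settles how to read that row. The symbol misleads when an annotation attaches it to a tryptase-like protein of about 275 residues, the likely reason it ranks highly in some horse lavage mast cell data. Your reference has the kinase under RET and counts tryptase separately.

Normalise as usual, letting dot size show the fraction of cells with counts and colour show mean expression. Group TPSB2 with the proteases and RET with the receptors, and keep both names as they are.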